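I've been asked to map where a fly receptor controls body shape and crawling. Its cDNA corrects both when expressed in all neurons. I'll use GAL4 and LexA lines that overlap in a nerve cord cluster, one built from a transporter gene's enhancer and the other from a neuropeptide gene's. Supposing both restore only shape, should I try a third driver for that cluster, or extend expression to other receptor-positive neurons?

A defective cDNA would be the obvious fear, but this one rescues everything when expressed throughout the nervous system.

Could my two failures really be one failure counted twice? That happens when tests contain the same faulty ingredient. With drivers made from the studied gene's own enhancer, the fragment can disturb behavior by itself and obscure rescue, whichever activator it drives and wherever it lands.

For that to happen here, both lines would have to carry such a fragment. Neither contains any receptor enhancer, and their enhancers also differ from each other. A third line would mostly tell me what these two already had.

I'll extend expression, with my usual controls. I'll keep the cluster covered, add other receptor-positive groups one at a time, and see which combination brings crawling back.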